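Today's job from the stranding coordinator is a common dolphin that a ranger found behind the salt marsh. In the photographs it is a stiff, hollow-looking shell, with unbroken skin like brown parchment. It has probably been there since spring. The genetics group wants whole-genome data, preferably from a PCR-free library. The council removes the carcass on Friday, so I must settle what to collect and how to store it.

I should score it first. On the scale from 1 for just dead to 5 for mummified, this looks like a 5. If it proves to be a rotting stage 4, I will expect fragmentation throughout and request degraded-DNA libraries. A mummy can actually be the better prospect.

That skin is tempting, and it would probably give me the most DNA and the cleanest ratios. But I need length, and concentration hardly predicts that. The skin has taken months of sunlight and rain, while the muscle dried under cover. Muscle is therefore my first choice.

I will cut deep into the back, below and behind the dorsal fin. The muscle goes into a plain bag and then to −20 °C. I must leave out the ethanol, since frozen muscle can stay more intact than muscle in ethanol on the shelf. I will also keep some skin, and that does go into 96% ethanol, which protects it better at this stage.

How much do I need? Muscle can give anything from almost nothing to around 100 ng/µL, and neighbouring pieces differ. There is no going back after Friday, so I will take enough for six extractions. I expect extra tissue to cover a low yield, though that is an assumption.

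At the bench, I will allow about 1.5 hours to digest muscle and a night for skin. Then I will get a DNA integrity number for each extract by automated electrophoresis, and check integrity, amount and purity separately against the provider's sheet. Odd absorbance ratios under about 20 ng/µL will not disqualify anything.

The support for muscle is slim and other labs' findings vary, so my own paired readings will decide. Finally, I will request shallow sequencing to confirm that the DNA is dolphin rather than microbial. I will not promise anyone PacBio quality.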